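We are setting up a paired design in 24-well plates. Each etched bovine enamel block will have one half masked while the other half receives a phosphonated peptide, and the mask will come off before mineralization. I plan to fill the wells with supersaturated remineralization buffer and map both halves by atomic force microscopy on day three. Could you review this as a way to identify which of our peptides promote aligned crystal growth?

Most people would start with that buffer and trust the paired halves to expose any benefit. Pairing reduces variation between teeth, but it cannot reveal order that never develops. Two related peptides that align mineral on bovine enamel in artificial saliva give disordered deposits after three days in buffer, as uncoated surfaces do. A different microscope would be looking at the same deposits. The reason for the contrast is undetermined, and your peptides could share it.

Keep the pairing, but fill the wells with commercial artificial saliva. Coat with 25 µM preassembled peptide for 12 hours, rinse, unmask, and incubate at 37 °C for six days with a daily medium change. Put wholly uncoated blocks, unmodified-peptide blocks and a reliable coating, if available, in separate wells.

Surface maps will not show order through the layer's depth, so add cross-sectional electron microscopy. Measure nanoindentation hardness on both halves, using sound and etched-only enamel as benchmarks. Advance peptides whose coated halves become ordered and clearly harder, and reject, for these conditions, those that fail while another succeeds on the same plate.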